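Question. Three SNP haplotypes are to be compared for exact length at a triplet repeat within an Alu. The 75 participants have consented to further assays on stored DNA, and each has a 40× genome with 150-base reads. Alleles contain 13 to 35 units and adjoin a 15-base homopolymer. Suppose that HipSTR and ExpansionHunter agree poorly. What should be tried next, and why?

Model answer. Both programs draw on the same reads, which are barely longer than the largest targets. When few observations contain the whole object, changing the analysis cannot supply the missing information.

The longest allele and its homopolymer total 120 bases. With ten bases of flank per side, expected spanning reads number 20 × (150 − 120 − 20)/150, or about one. This probably underlies the disagreement, and would equally limit a third caller or counting by hand. HipSTR tends to lose the longer allele, understating long haplotypes, while ExpansionHunter's errors need not run the same way.

Neither should be the referee, because both can disagree with long-read amplicons in most carriers of longer normal alleles. Retain the short reads for haplotype assignment and amplify the locus from unique flanks in all 75 participants, including apparently clean homozygotes. Sequence to about 3,000 nanopore reads through the repeat each, and genotype with TRGT, holding the basecalling model and repeat boundaries constant. Because a systematic offset survives any amount of depth, test a subset by capillary fragment analysis before presenting the lengths as exact.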